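Calibrated filaments are meant to find the lightest touch that makes an animal pull away. A set suited to a rat's paw, however, often runs out before the chin of a feeding rat responds. Without stiffer filaments, a measurable sensitivity goes into the notebook as no reaction.

Cell biologists meet this problem when they grow embryonic neurons on stripes of a guidance protein. One population avoids the usual coating, while another shows no preference until the coating is about five times stronger. In neither field would more repeats make up for too feeble a stimulus.

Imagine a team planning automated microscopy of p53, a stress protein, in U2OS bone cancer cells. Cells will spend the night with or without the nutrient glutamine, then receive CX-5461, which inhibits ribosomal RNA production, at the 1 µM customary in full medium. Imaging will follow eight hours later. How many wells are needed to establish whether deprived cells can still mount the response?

That calculation presumes that a strength chosen for one setting suffices in another. Below a system's threshold, extra measurements simply describe the baseline more precisely. Like the chin and the seemingly indifferent neurons, the deprived cells could be pronounced unresponsive, with impressively small error bars.

There is specific reason to suspect this. In colorectal cancer cells without glutamine, 1 µM can fail to reduce the ribosomal RNA precursor at all, and p53 stays flat although the proteins that signal to it are still made. Why remains unknown, but about 10 µM can revive both responses.

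Bone cancer cells may differ, so the first plate should compare solvent alone with 1, 3 and 10 µM in both media. Measure the precursor by RT-qPCR in sister wells, and stain for DNA damage, another route to p53. Calculate replication only after finding a dose that lowers the precursor in deprived cells.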